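Between α- and β-tubulin, on blots of cells expressing the enzyme TTLL11, lies a third band. It belongs to an unidentified protein that the enzyme also modifies. A box drawn around the whole region counts it as tubulin and flatters mutants that bind microtubules poorly.

Nonreducing blots of leaf extract can show a band near 50 kDa that passes for a disulfide-linked complex. It is probably background on Rubisco, though nobody knows the mechanism. On either blot, turning up in the right place earns a signal the wrong name.

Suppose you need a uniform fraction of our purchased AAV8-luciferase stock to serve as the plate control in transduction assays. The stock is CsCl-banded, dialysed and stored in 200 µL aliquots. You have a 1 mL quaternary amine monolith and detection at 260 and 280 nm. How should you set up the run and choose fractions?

A collection window, like a box on a blot, takes in everything that lands there. Ours can include full capsids with the VP1-unique region (VP1u) exposed. These survive CsCl, have barely more deamidation and, on limited evidence, transduce less well, so the control would be less uniform than it looked. Unlike a stray band, they must be physically removed. For AAV8, they largely overlap the main peak without magnesium and form a late peak with 10 mM MgCl₂. The usual 2 mM is unverified.

1. Make buffer A with 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. For B, also include 1 M NaCl.
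2. Dilute the stock in A lacking magnesium. Equilibrate and wash with complete A.
3. Run a linear gradient to about 250 mM NaCl.
4. Pool the main full peak, exclude the late peak by position, and neutralize promptly.
5. Test intact particles with a VP1u antibody, beside capsids heated at 60°C for 15 minutes.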